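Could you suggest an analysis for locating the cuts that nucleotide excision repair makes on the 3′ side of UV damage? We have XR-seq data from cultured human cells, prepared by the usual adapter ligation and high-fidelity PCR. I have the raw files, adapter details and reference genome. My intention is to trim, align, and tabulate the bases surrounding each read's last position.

Establish that those last positions are cuts before tabulating them. Polymerases such as KAPA HiFi can copy unligated fragments when the primer binds insert bases resembling the 3′ adapter's start. Trimming strips those bases away, moving the apparent incision toward the lesion and planting a false motif beside it.

1. Align, permitting mismatches. Score each length as read count times peak positional dipyrimidine frequency, and set limits where the score falls sharply, usually near 22 and 30 nucleotides.
2. Look up the next three genomic bases after every read, on its own strand.
3. Calculate, length by length, how often they equal the adapter's first three. Chance is the product of the three background base frequencies.
4. If matches exceed chance, especially in short reads, drop all matching reads, whatever their length. Their real ends cannot be recovered. Otherwise, keep them.
5. Apply any exclusion to your background positions too, then tabulate.

Filtering costs roughly 1–2% of genuine cuts. Removing two-base matches costs far more for little benefit, so retain those, but distrust any lingering adapter-like pattern.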